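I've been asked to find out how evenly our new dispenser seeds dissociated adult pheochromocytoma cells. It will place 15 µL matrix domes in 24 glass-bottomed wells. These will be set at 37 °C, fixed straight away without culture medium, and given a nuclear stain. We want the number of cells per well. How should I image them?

Imaging just the domes would be quickest, but then one region speaks for the whole sample. That gives low totals whenever some of the target has moved into the part left out. In detergent-free worm extracts, for example, a protein can seem depleted merely because more of it goes into the discarded pellet.

Growing pheochromocytoma cultures have this problem. Organoids can emerge outside the dome from about two weeks, while cells inside later contract into a separate cluster, so imaging, feeding and harvesting must cover the whole well.

But migration takes living cells and time, and mine will be fixed as soon as the gel sets. I'll image each dome through its full depth, count nuclei with one threshold, and compare wells.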